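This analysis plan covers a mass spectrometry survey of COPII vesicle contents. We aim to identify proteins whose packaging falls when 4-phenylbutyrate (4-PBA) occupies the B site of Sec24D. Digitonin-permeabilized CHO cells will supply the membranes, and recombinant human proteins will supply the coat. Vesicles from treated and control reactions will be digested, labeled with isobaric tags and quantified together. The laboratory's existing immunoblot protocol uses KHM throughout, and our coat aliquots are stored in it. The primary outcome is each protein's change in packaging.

The usual approach would carry KHM over into the new experiment, but its roughly 110 mM acetate can occupy the site under study. The B-site arginines bind acetate as well as the carboxylates of export signals and 4-PBA. Competition could lower baseline capture and shrink the drug effect, whichever instrument reads the samples. We will therefore proceed as follows.

1. All reactions will use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2.
2. Cells may be permeabilized in KHM, but will be washed and resuspended in the chloride buffer. Coat proteins will be exchanged into chloride, other additions checked for acetate, and sodium 4-PBA balanced with NaCl.
3. Each 100 µL will contain cells equivalent to 25 µg protein, 2 µg Sar1, 2 µg Sec23/24D, 4 µg Sec13/31, 0.2 mM GTP, 1 mM ATP and an ATP-regenerating system. We will titrate drug around 10 mM and incubate for 10 minutes at 37°C to limit post-ER contamination.
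4. Sec24D L750W will define complete blockade. Ribophorin I and a reaction without coat will check membrane integrity. Calnexin, BiP, GRP94 and ERp57 will not serve as contamination markers, since blockade raises their corrected packaging severalfold.
5. Because blockade reduces vesicle yield, we will divide each protein's treated/control ratio by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, after confirming that these change together. Sec22b is unsuitable with Sec24D.
6. As a rough guide, 10 mM drug should halve p24 and ERGIC-53 packaging, and the mutant should leave a fifth to a quarter of p24 after correction. Our preparation may differ.

Neither acetate's affinity nor the size of its effect on budding is established, so we will not correct for it numerically. We will measure it by comparing chloride and acetate at equal ionic strength, each with and without drug.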